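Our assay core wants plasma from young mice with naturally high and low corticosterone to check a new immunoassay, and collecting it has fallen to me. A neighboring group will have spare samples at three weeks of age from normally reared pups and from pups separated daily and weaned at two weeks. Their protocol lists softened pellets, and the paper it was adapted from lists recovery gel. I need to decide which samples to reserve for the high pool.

Measure a few samples with the established assay before promising a high pool. I must remember that separated pups eating softened complete chow may have ordinary weights and ordinary corticosterone. The rise is better supported when pups get only low-protein, vitamin-free gel, and malnutrition may contribute to it. I therefore cannot count on even a weaker version of the paper's effect. Since the evidence covers just one strain, I will compare samples from several litters with controls. If they overlap, I will ask around for archived plasma from gel-fed pups.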